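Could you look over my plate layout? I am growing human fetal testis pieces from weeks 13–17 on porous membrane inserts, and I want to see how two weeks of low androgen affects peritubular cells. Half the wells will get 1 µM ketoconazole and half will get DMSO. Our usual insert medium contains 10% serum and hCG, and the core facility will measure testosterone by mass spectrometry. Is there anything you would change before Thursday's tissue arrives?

Make a fresh batch of medium without hCG, and add no LH. Ketoconazole at 1 µM blocks steroid synthesis only partly, so stimulated Leydig cells may make up the shortfall and leave your peritubular cells with ample androgen. That risk applies on inserts just as in hanging drops. Tissue of this age produces enough testosterone by itself for inhibition to show.

Give each fetus three arms, all with 0.1% DMSO: vehicle, ketoconazole, and 1 IU/mL hCG alone to demonstrate that the tissue responds. Collect all the medium every 48 hours and combine each well's collections through day 14. Inserts use more medium than drops, so ask the core to confirm that your diluted samples are quantifiable.

Work out percentage suppression as 100 × (1 − ketoconazole/average vehicle for that fetus), and test it paired by fetus. Expect a fall of less than half.

Experience varies among labs, and the evidence on hCG interference is slim. On your first plate, also run ketoconazole plus hCG against hCG alone. Return to your usual medium only if that pair still shows suppression.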